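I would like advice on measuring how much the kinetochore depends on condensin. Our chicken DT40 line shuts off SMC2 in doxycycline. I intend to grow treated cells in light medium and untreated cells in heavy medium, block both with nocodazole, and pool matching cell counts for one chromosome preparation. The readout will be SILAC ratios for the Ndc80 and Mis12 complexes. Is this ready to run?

Isolate the two sets of chromosomes separately and combine them by equal DNA. With SMC2 depletion in these cells, pooling by cell count makes almost half the core histones appear to vanish, even though the recovered chromosomes keep their histones per DNA. You can see this in the unnormalized ratios of a pilot pooled your way. Dividing by H4 afterward is not enough to make the results interpretable, for reasons that remain unknown.

Pick a doxycycline exposure that still gives at least 80% mitotic cells, even if some SMC2 remains. Prepare both sides identically; pooling three preparations per side works. Quantify each pool with PicoGreen, mix equal DNA, and handle the mixture as one sample.

Next, verify that the core histones are comparable. A remaining imbalance means rechecking the DNA assay and considering a real change. When they agree, divide each protein's light/heavy ratio by that of H4.

Expect some kinetochore proteins to fall, without a general decline. Run the revised design, and accept modest Ndc80 or Mis12 changes only when independent pools reproduce them.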